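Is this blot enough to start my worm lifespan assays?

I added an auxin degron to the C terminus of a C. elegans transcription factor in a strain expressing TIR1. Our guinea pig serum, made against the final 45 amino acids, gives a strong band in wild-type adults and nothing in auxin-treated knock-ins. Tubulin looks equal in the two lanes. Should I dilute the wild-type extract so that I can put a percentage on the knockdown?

**Best answer**

You could end up reporting near-total knockdown in worms that have lost no protein. Your lanes differ in both tag and treatment, and the tag alone can erase the signal. Even a polyclonal may be dominated by antibodies needing the free carboxyl end of a short tail. Fusion removes that end, and denaturation won't bring it back. Evidence for this failure is sparse and the mechanism unproven, but you can check your own serum easily.

Get an antibody against a distant part of the factor. An anti-degron antibody will show the fusion too, though it would miss any untagged protein.

Prepare four extracts: the parental TIR1 strain and the knock-in, each on and off auxin. Run them twice, probing one membrane with your serum and the other with the new antibody.

**Everything depends on the knock-in without auxin.** It must show a band at the usual apparent mass plus the tag. If your serum finds that band, carry on using it. If only the new antibody does, your serum is useful here solely for spotting residual native protein. If both fail, you haven't established that the fusion is expressed.

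With an antibody that passes, normalise to tubulin, stay in the linear range and compute 1 − (knock-in with auxin / knock-in without auxin). Get your detection limit from serial dilutions of untreated knock-in extract. Diluting wild type tells you nothing about sensitivity to the fusion.

Look down the membrane as well. Processing could leave a stable piece detached from the degron, whereas pieces that run higher in the knock-in still carry the tagged end.

Should you follow up by immunostaining, remember that partners can hide epitopes. Verify empty nuclei with antibodies to other regions, choose many nuclei by DNA stain alone, and test penetration by staining another nuclear protein.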